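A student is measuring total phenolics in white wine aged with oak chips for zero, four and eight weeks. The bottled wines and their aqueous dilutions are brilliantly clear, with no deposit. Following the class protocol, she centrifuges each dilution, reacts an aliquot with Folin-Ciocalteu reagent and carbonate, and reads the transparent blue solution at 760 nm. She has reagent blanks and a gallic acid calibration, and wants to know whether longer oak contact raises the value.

Question 1. Under what circumstances does centrifuging before a Folin reaction give a misleadingly low value?

Answer. It does so when a cloudy sample contains particles carrying reactive material, which leaves with the pellet before meeting the reagent. For such samples, the analyst should react the whole suspension and filter just before reading.

Question 2. Does this student need to change her order of work?

Answer. She does not. Her wines have neither haze nor sediment and remain clear when diluted, so the spin has essentially nothing to remove. The reacting compounds are already dissolved. Her final mixtures are also transparent, so filtering them would only add work.

Question 3. How should she obtain and interpret her results?

Answer. She should subtract the reagent blank, subtract the calibration intercept, divide by the slope and multiply by the dilution factor. She can then compare the gallic acid equivalents across ageing times in the ordinary way. As with any wine, she should remember that other reductants, including sulfite and ascorbate, can contribute to the colour.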